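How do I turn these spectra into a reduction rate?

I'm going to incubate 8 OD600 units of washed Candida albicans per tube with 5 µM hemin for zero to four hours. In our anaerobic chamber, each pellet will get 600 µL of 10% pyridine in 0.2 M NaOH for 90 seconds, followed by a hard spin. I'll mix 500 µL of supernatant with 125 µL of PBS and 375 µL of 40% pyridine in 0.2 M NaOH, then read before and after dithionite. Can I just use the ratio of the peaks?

Yes, the ratio is the right calculation, and your preparation is fine as written. Apparent reduction gets inflated when C. albicans pellets are extracted directly with 40% pyridine, which makes the ferrous peak grow over time. Your pellets are extracted with 10%. The 40% reagent goes only into the separated supernatant, where it gives (500 × 10 + 375 × 40) / 1,000 = 20% pyridine. That is the normal way to prepare this sample for reading.

Here is the whole run.

1. Make both pyridine reagents on the day, without ferricyanide, and deoxygenate them for 1–2 hours.
2. Inside the chamber, incubate the cells and hemin in 500 µL of degassed PBS at 30 °C.
3. At each time point, centrifuge a tube and discard the liquid. Most of the heme stays with the pellet.
4. Resuspend in your 600 µL of 10% reagent, wait 90 seconds and spin at full speed.
5. Combine the supernatant, PBS and 40% reagent in the volumes you listed.
6. Seal 900 µL in a cuvette before it leaves the chamber, because even brief exposure to air lowers the reading.
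7. Scan from 500 to 600 nm four times within 15 minutes.
8. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH to reduce all the heme, and scan again.
9. Correct the spectra for blank and baseline, then calculate percent reduced as 100 × A557 before dithionite / A557 after.

Don't be surprised if as much as a fifth of the heme reads as reduced in your zero-hour tube. That is ordinary for this assay, so leave the intercept free when you fit the line. Go ahead with your plan, and report the slope of percent reduced against incubation time in percentage points per hour.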